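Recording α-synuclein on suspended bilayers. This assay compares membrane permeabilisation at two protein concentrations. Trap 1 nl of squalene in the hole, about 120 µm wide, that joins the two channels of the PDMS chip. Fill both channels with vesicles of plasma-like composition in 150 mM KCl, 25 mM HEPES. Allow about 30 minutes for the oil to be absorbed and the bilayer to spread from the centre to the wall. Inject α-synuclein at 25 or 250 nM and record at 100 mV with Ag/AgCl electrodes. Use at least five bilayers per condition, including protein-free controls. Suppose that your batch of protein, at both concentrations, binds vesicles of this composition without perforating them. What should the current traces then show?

A protein that binds without perforating leaves the bilayer an insulator, so traces at both 25 and 250 nM should resemble the protein-free controls. Expect a small, steady leak, roughly a few picoamperes or less at 100 mV for a well-sealed membrane. A pore would be easy to see against this. As a rough estimate, a water-filled opening just 1 nm wide would pass about 20 pA in this buffer.

Unlike a vesicle, however, this membrane has a rim. Could protein open a conducting path where lipid meets PDMS, even though it cannot perforate the free bilayer? To do so, it would have to part the lipid from the wall and create a continuous aqueous route between the channels. At the rim, the two leaflets separate to coat hydrophobic, squalene-soaked PDMS, so that route would run through lipid tails and residual oil, which water and ions strongly avoid. α-Synuclein arrives from the aqueous side and binds shallowly among the headgroups. Nothing here suggests that a non-perforating batch at these concentrations would undo such a seal. The location of a leak would be worth investigating if protein-dependent currents appeared, but the mere presence of a rim is no reason to predict them.

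The straightforward expectation therefore holds. The traces should stay flat at both concentrations, with no reproducible steps, bursts or rising conductance, and no trend with the tenfold increase in protein. Injection may cause a brief disturbance, and an occasional bilayer may rupture, as also happens in controls. Binding might alter the capacitance somewhat, but that produces no sustained current at a constant voltage.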